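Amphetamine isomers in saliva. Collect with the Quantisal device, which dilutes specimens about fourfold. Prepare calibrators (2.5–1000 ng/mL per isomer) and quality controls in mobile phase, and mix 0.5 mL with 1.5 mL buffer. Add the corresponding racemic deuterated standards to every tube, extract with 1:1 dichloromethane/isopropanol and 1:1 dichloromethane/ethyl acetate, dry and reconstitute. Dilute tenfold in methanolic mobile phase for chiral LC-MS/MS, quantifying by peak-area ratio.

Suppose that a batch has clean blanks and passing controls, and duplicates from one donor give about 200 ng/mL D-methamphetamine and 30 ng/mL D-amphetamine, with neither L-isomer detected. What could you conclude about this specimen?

My first question is whether saliva-free calibrators can represent this donor, since saliva could change recovery or ionisation. Each isomer has its own deuterated counterpart, added before extraction, which shares its losses and nearly coelutes with it. Buffer dilution, extraction and the final tenfold dilution further reduce the matrix. A residual bias might shift the numbers modestly, but it would hardly create signals 80 and 12 times the lowest calibrator or selectively erase both L-isomers.

I also wonder about the collection dilution. Mixing 0.5 mL of calibrator with 1.5 mL of buffer reproduces the device's fourfold dilution, so with equivalent aliquots the results already refer to neat saliva. Variation in collected volume affects the concentrations somewhat, but not their ratio.

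I would conclude that the specimen contains about 200 ng/mL D-methamphetamine and 30 ng/mL D-amphetamine, indicating recent D-methamphetamine exposure, probably within the past few days. Amphetamine at 15% of the parent fits metabolism, with no need to invoke separate use. The absence of L-isomers argues against racemic methamphetamine, an L-methamphetamine inhaler or selegiline as the source. I couldn't distinguish prescribed from illicit D-methamphetamine, or infer dose, exact timing or impairment.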